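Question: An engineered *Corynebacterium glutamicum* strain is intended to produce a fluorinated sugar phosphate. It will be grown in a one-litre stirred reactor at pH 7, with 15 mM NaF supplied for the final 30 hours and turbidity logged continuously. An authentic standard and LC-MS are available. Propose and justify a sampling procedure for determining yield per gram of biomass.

Model answer: Harvesting usually means separating a sample and trusting one side to contain the target. Anything that crosses the supposed barrier then goes uncounted. For example, sterilising filters are trusted to catch marine bacteria, yet small types pass through and are underrepresented in the catch.

Here the trusted barrier is the cell envelope. If product crosses it, cell extracts will understate yield and may suggest that the strain has failed.

Charge is no guarantee of retention. The sugar phosphate 5′-FDRP is mostly extracellular in fluoride-fed *Pseudomonas putida*, through leakage or export, and normal growth hides membrane damage in that host. *Corynebacterium* has a different envelope, so its distribution must be measured.

I would sample before fluoride and at 2, 24 and 30 hours, retaining medium, wash and cells. At 24 hours, I would compare propidium iodide staining in side cultures given NaF, equimolar NaCl or no added salt. For yield, I would correct each fraction for spike recovery, scale to the same culture volume, and divide their sum by dry weight.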